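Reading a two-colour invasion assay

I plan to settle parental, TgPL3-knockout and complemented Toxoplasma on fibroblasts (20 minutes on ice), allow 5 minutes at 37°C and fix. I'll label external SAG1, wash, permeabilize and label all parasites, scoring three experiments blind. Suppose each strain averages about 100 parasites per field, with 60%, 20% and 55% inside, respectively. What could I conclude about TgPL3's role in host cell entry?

Your score counts only parasites that survive the washes, so the first thing I'd consider is whether attachment differences could be posing as entry differences. Your numbers work out to about 60 inside and 40 outside per field for the parent, 20 and 80 for the knockout, and 55 and 45 for the complement. With equal inputs, a knockout that attached poorly should leave fewer parasites overall. Instead, the total is unchanged and the missing intracellular parasites are accounted for on the outside. Extra stickiness could inflate the denominator, but it wouldn't explain the threefold fall in the absolute number inside.

I'd also consider what fixation and washing do to the membranes. A fixative that opened host cells would let the first SAG1 antibody reach internal parasites and make them score as external. To turn 60% into 20%, though, it would have to expose two thirds of the internal parasites specifically in the knockout wells. The fibroblasts and processing are shared, and the parental and complemented values show that the barrier largely holds. The antibody goes on after fixation, so it can't interfere with entry, and detergent comes only after external labelling.

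Finally, the ice step does more than settle parasites, since it pauses motility and secretion and can disturb host microtubules. All three strains meet equally chilled cells, and 60% parental entry within five minutes shows good recovery. A knockout defect that appears only after chilling is possible, but nothing here points to it.

You can conclude that TgPL3 is needed for efficient host cell entry at a step after initial attachment. Its loss reduces entry to about a third of the parental level, and near-complete rescue ties that defect to the gene. The five-minute assay doesn't distinguish slower entry from permanent failure in some parasites, or identify which step, such as rhoptry discharge or moving junction formation, is affected.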